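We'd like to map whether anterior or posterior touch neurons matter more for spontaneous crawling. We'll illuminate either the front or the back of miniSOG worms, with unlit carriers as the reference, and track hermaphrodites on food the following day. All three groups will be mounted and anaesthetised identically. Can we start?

Anaesthesia is the usual worry, but identical mounting keeps it from favouring any group.

I'm more concerned that your zero point contains the tool. A reference with its own effect eats into whatever you measure against it. When engineered bacteria capture non-infectious particles, for instance, blank particles can stick too, probably via sugars, and subtracting them understates capture. If your unlit worms are already slow, both ablations could look harmless and your map would be empty.

Touch-neuron miniSOG can impair crawling in the dark, for reasons unknown. Not every lab sees this, so test your line first. Compare unlit carriers with background-matched noncarriers, as hermaphrodites left undisturbed on food for 30 minutes and then filmed for 15. Include a mec-4 mutant, which should be slow. If carriers lag, try another line. If they match, start mapping, giving noncarriers each light treatment too.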